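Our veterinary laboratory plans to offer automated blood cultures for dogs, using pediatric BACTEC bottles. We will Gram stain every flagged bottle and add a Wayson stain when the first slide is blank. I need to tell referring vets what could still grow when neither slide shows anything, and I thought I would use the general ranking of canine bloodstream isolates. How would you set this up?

Do not assume that the general ranking applies. What remains after two stains depends on how often each species is missed, as well as on how common it is. In adult human BACTEC FX cultures with Plus Aerobic and Lytic Anaerobic bottles, staphylococci are seldom missed, and about half the isolates invisible on both slides are yeasts, nearly all Candida albicans. Whether that carries over to dogs or pediatric bottles is unproven, so use the same precautions as a starting point and check the mix yourself.

Subculture every flagged bottle with blank slides, include a medium that supports yeasts, and return the bottle to the instrument. For each isolate, record the species and whether it appeared on Gram, only on Wayson or on neither. After at least a year, compare each species' share of the double misses with its share of all positives, counting by isolate and by each dog's illness episode.

In the meantime, leave out the ranking and report: "No organisms seen. Bacterial or yeast infection is not excluded, and culture is continuing."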